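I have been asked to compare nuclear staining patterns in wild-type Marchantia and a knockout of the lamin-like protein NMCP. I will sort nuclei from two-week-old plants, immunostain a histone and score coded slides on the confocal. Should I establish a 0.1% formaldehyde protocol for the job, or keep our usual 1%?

Biased scoring is the first objection that anyone would raise, and the coded slides answer it. What makes me pause is using a binding reagent on two fixed genotypes, since a covered target can look like a scarce one. Proteins on nanoparticles become hard to label in serum, probably because other proteins settle over them. And in this very knockout, routine fixation can wipe out a repeat's DNA FISH signal, which returns at 0.1%.

But that failure concerns hybridization, where a probe must enter and pair with separated DNA strands, steps that crosslinks may impede. I am detecting a protein, with no DNA to melt, and protein immunostaining works in Marchantia nuclei at 1%. The case for lighter fixation does not extend to my assay. I will keep 1% for both genotypes, fix them side by side, and stain and image as we normally do.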